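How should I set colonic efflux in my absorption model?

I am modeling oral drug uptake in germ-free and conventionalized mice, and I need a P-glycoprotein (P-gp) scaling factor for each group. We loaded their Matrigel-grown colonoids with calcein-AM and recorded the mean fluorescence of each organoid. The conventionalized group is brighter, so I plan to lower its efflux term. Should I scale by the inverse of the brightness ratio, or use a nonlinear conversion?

Best answer: Neither conversion is justified, and lowering the term could be the wrong direction. Calcein-AM becomes fluorescent when esterases cleave it. Colonization can strongly induce intestinal carboxylesterases alongside P-gp, so brightness may climb even as pumping increases. Your colonoids are probably also apical-in, meaning that exported substrate stays in the lumen you imaged.

Get the model input from transport measurements:

1. Grow each mouse's cells on permeable inserts, confirming a tight barrier and apical P-gp.
2. Measure digoxin, which needs no activation, in both directions with and without tariquidar.
3. Calculate permeability as linear transport rate/(membrane area × initial donor concentration).
4. Divide basolateral-to-apical permeability by the reverse value. Tariquidar should bring this ratio toward one.
5. Fit your efflux term to the tariquidar-sensitive transport, with mice as replicates.

Esterase induction is an unproven explanation for your images, so compare initial calcein-AM hydrolysis per unit protein in lysates. Check P-gp expression against the source tissue too, since differences can fade in culture. Meanwhile, run the model with scaling factors both above and below one.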